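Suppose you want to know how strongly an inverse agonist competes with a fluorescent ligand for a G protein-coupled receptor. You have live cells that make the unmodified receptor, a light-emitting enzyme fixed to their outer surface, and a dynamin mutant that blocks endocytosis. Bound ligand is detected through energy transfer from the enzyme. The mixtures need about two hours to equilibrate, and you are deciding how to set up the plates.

**1. Incubate one plate on ice and a duplicate at room temperature. What should you look for?**

Look for low doses raising the signal above tracer alone. If chilling abolishes that rise, use ice.

**2. Why is blocking endocytosis insufficient?**

Receptors can still reach the surface and add signal. This may explain why dilute ICI118,551 raises readings at β2-adrenergic receptors at room temperature, though the mechanism is unconfirmed. Two hours on ice instead gives normal competition.

**3. Must every receptor be chilled?**

No. The artifact is established for that pair alone, and several other receptors behave normally without cooling.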